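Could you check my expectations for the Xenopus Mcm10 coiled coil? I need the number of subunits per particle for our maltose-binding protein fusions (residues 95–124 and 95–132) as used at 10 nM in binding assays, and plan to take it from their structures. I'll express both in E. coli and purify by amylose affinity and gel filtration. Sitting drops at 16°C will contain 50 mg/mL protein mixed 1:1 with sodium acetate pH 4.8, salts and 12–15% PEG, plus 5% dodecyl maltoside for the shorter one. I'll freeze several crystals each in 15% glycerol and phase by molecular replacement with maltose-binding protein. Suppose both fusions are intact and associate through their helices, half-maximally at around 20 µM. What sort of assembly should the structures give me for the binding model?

Let's follow the fusion's concentration from purification to assay. At roughly 44 kDa, your 50 mg/mL stock is about 1.1 mM. The drop starts near 0.6 mM and concentrates as it equilibrates, putting it some 30 to 60 times above the association midpoint. Most of the protein will be assembled, and crystal growth selects whichever form packs best, leaving the others in the mother liquor. Freezing and molecular replacement then report that selected form.

Packing, acidic pH or detergent could favour one helix number over another, such as a trimer over a dimer. That would matter if you wanted the identity of the oligomer in concentrated neutral solution, but either number leads to the same answer for your assay.

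The decisive step is dilution to 10 nM, which is 2,000 times below the midpoint. For a monomer–dimer equilibrium half assembled at 20 µM, only about 0.1% of subunits remain in dimers. For a cooperative monomer–trimer equilibrium, the assembled fraction is roughly one in a million. Your assay buffer would have to lower the midpoint by a hundredfold or more for oligomers to become appreciable, and such short, weakly associating helices are unlikely to stay kinetically trapped after dilution.

The structures will probably show a coiled-coil oligomer, plausibly a trimer, but that number should not go into your binding model. Treat both free fusions as monomers at 10 nM, with one subunit per particle. Mass photometry near that concentration in assay buffer could check for oligomers, although the monomer is near its lower size limit. If a multivalent partner or dense immobilisation brings subunits together, model that explicitly as assembly coupled to binding, and use the structures to design interface mutations that test it.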